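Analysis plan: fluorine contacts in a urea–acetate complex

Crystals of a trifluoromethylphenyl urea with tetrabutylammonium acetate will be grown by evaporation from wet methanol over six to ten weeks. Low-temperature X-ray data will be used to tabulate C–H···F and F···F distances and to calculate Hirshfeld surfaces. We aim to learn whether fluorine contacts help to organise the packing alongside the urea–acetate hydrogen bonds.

Identity will be established before any contact is measured. A related urea carboxylate salt converts its aryl CF₃ to COOH, probably by hydrolysis, during weeks in aqueous ethanol. Our solvent differs and our carboxylate is a separate ion, but the mixture could be vulnerable too. Routine disorder modelling would then risk presenting hydrogen bonds to oxygen as fluorine contacts.

1. We will obtain high-resolution negative electrospray spectra of the starting urea, the mother liquor and a washed crystal, searching for a new ion 23.998 Da below the deprotonated urea.
2. The crystal's spectrum will determine the model. If it shows product, we will omit the terminal atoms and test a planar carboxyl group, expecting two peaks separated by about 123°.
3. Protonation of that group and of the acetate will then be reassessed against bond lengths and overall charge.
4. Stored solutions will be checked for purity before reuse.

If conversion has occurred, we will attempt rapid regrowth from fresh components in dry solvent and test again. Only crystals confirmed to contain CF₃ will enter the contact analysis.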